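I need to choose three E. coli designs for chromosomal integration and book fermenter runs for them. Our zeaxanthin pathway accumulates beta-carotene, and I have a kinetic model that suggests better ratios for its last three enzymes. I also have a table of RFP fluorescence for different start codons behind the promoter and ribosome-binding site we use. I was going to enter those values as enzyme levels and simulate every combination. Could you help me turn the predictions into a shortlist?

A shortlist made that way would assign your enzymes levels they may never have, and could discard the best designs as inactive. Codon strengths from RFP can be severalfold wrong and out of order on each pathway gene, despite the shared upstream DNA. Draw the shortlist from a screen of the pathway itself.

Look first for early in-frame starts that might override your substitutions. Then amplify all three genes with N at every start position, combine them by Golden Gate assembly, and sequence the pool to check base balance.

There are 262,144 combinations, but you need only a few good ones. The chance of sampling at least one is 1 − (1 − f)^n for n colonies and an acceptable fraction f. If f were 0.001, then 3,000 colonies would give about 95%.

Prescreen by color, then compare zeaxanthin and beta-carotene by HPLC, along with biomass, against the parent. Sequence and rebuild the leaders, however unusual their codons. Pathway evidence for this approach is thin, so retest after integration before committing fermenter time. Give your model measured protein levels.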